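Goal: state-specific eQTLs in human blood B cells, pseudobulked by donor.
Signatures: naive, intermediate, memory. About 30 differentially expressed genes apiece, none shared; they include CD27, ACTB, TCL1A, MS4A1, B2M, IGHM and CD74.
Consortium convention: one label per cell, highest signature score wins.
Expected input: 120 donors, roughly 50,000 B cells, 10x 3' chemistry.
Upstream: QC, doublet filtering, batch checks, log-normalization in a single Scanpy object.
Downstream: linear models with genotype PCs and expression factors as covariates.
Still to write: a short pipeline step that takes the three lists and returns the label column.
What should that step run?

A transcript captured from one of these cells becomes a count, then a log-normalized value, then part of a score. Log-normalization leaves genes on very different scales. B2M, ACTB and CD74 will be abundant in nearly every cell, while CD27 will often read zero in 3' data even from a true memory cell. A plain average would favor whichever list holds the most abundant genes.

Would Scanpy's score_genes remove that advantage? It subtracts the mean of control genes drawn from matching expression bins, which works reasonably for moderately expressed genes. But the default 25 bins hold roughly equal numbers of genes, so the top bin spans an enormous range. B2M and CD74 sit near its ceiling and will generally exceed their controls regardless of cell state. Each list can therefore carry its own offset.

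Where does that offset go? It is harmless when ranking cells on one signature, but here three signatures compete within a cell. It could decide close calls, especially for intermediate cells, and having no shared genes does nothing to cancel it. Doublets and batch effects have been addressed upstream, but those steps do not touch this bias.

Misassigned cells then enter the wrong donor pseudobulk, where they could dilute a state-specific effect or make it appear shared. Genotype PCs and expression factors cannot sort them back.

Standardizing each gene across the B cells removes the baseline differences before they reach the label. This should be done across all donors together, since scaling within donors would erase real differences in composition. The scores become relative to this population, which is reasonable for 50,000 blood B cells expected to include all three states.

The step should copy the signature genes' log-normalized values for the B cells, z-score each gene across cells, average within each list, and return the name of the highest mean. If any list includes downregulated markers, reverse their signs before averaging. This keeps the consortium's rule and leaves the original expression values intact for pseudobulking.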